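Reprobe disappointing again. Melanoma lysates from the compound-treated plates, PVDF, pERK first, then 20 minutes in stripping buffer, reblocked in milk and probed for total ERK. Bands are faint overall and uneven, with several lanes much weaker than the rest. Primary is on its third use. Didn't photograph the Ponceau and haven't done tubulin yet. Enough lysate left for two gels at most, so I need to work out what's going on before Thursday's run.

My best bet is that stripping removed protein unevenly, with tired primary adding to the faintness. Uneven loading or transfer is still possible.

Before spending lysate, probe this membrane for tubulin and try Ponceau, though milk will raise its background. If the same lanes are weak, suspect stripping, loading or transfer; normal pERK in those lanes points to stripping. If tubulin is strong and even, reprobe with fresh total ERK antibody at 1:1,000 overnight.

On Thursday, skip stripping. Recheck protein concentrations, load 10 to 15 µg in duplicate sets on one gel, photograph the Ponceau, then cut and probe pERK and total ERK separately with fresh primaries in BSA. That leaves a gel in reserve. If the duplicates won't fit, use rabbit and mouse primaries with two-color fluorescence, if available. Should only treated lanes stay weak despite even Ponceau, normalize to the stain, since long exposure to the ERK inhibitor ulixertinib can lower total ERK in some cells and your compound might too.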